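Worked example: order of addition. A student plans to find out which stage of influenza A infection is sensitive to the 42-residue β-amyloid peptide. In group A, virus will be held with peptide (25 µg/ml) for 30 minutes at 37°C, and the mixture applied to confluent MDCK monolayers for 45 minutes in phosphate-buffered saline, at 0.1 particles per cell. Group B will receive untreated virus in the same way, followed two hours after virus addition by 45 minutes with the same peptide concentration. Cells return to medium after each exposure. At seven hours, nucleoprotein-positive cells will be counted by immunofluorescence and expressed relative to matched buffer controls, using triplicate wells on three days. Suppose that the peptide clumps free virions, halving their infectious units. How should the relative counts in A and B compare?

At 25 µg/ml, the peptide is about 5.5 µM, or roughly 3 × 10¹⁵ molecules per ml. Even a generous estimate of 10⁸ virions per ml leaves an enormous excess, so virus will not exhaust it.

Saturation of the readout could hide a loss of infectivity, but the inoculum is too small. Even if every particle were infectious, 0.1 per cell would infect about 9.5% of cells, and 0.05 would infect about 4.9%, a ratio of 0.51.

Timing matters for B. Bound virus is internalized and fuses over tens of minutes, so by two hours most productive virions are beyond the reach of extracellular clumping. Residual peptide could conceivably hinder spread, but progeny only begin emerging at roughly five to six hours, and newly infected cells need several more hours to stain. The seven-hour count therefore reflects essentially one round of infection.

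Group A should give about 50% of its control count, and group B about 100%, provided the peptide has no separate effect on the cells. That pattern places the sensitive stage early, at or before entry, as expected for clumping of free virions, although order of addition alone would not distinguish clumping from blocked attachment.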